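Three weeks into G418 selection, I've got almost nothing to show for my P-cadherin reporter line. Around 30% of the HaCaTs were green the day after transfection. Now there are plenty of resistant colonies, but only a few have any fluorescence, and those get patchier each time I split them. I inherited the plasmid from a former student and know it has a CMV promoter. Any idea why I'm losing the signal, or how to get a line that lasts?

Most likely the CMV promoter is being silenced, which is common in keratinocyte lines and fits colonies getting patchier with passage. G418 won't prevent this if resistance has its own promoter, as it usually does. Random integration can also break the reporter while sparing the resistance gene, explaining colonies that were dark from the start. The other candidate is overgrowth by dark cells, because colonies are mixed or excess P-cadherin puts the bright cells at a disadvantage.

To distinguish these, treat a spare well with 1 to 2 mM sodium butyrate for 24 to 48 hours. Returning fluorescence points to silencing. If nothing returns, run genomic PCR across the reporter, since methylated copies may not respond. Freeze your best colonies now, and get the whole plasmid sequenced to check that the cadherin is full length and the tag is in frame.

For a lasting line, I'd move P-cadherin with a C-terminal monomeric GFP into a lentiviral vector under EF1-alpha, or PGK for lower expression, followed by IRES-puromycin resistance. Survival then depends on making the reporter transcript. Infect at a multiplicity of about 0.3 with 4 to 8 micrograms per mL polybrene, and start selection 48 to 72 hours later. Around 1 microgram per mL puromycin is typical, but run a kill curve. Then sort a pool of low to medium expressers, since the brightest are likeliest to have altered adhesion. Expect three to four weeks once you have the vector.

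If virus is inconvenient, piggyBac with the same cassette should work well at your transfection efficiency. Tagging endogenous CDH3 takes longer but is better if native levels matter. Sorting your remaining green cells may cover a short experiment, though they will probably drift again.

Bank early vials and maintain the new line in half-strength puromycin. Judge it in confluent cultures with normal calcium, because sparse or low-calcium HaCaTs can have a perfectly good reporter that looks faint and diffuse.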